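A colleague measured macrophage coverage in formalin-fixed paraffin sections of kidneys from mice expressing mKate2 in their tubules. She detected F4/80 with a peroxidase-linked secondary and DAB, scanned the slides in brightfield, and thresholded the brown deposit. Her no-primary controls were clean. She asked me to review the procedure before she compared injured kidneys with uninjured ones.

A hasty verdict that the reporter had inflated her areas would be wrong. mKate2 can keep fluorescing after paraffin processing, and it adds area when a dye such as Alexa Fluor 594 is measured through Texas Red filters. Her images, however, record light absorbed by DAB in brightfield, where reporter fluorescence does not register as brown deposit. I told her to proceed as usual: apply one threshold to both groups, divide DAB-positive area by tissue area, and compare the values per mouse. Nothing needs restaining.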